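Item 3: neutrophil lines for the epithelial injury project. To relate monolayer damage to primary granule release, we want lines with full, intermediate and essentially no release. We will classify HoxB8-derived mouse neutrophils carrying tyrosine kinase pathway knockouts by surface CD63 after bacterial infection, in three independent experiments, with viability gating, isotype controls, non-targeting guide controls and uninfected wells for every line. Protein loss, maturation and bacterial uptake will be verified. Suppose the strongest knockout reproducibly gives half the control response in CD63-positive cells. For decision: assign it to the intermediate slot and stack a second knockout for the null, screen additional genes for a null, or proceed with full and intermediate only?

The cytometer will count living cells whose surface CD63 exceeds a gate. The epithelium will experience something else, the elastase, myeloperoxidase and other granule contents that reach the medium. To get from one to the other, I need surface CD63 to come from primary granule fusion, that fusion to discharge cargo outside the cell, and the fraction of positive cells to scale with the amount discharged.

Much of what could corrupt the staining is covered. Viability gating and isotypes deal with dead cells and nonspecific binding, while uninfected wells and non-targeting guides establish the baselines. Verifying protein loss, maturation and uptake will exclude an incomplete knockout, immature cells or a failure to engage bacteria. I would therefore believe the halving.

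But none of that shows that half the CD63 response means half the release. A cell can cross the gate after fusing a few granules or most of them. CD63 also resides on late endosomes and lysosomes, which can reach the surface during infection or membrane repair while delivering little primary granule cargo. The remaining positive cells could thus be releasing almost nothing. Alternatively, cargo escaping through unsealed phagosomes could keep release high despite reduced staining. Three experiments would reproduce either mismatch faithfully.

All three options assume this line is intermediate. If it is already functionally null, stacking or screening would spend months seeking something in hand, and proceeding with two lines would attach the wrong exposure to the damage results. Testing that assumption needs only supernatants from infections already planned.

I would hold the assignment and measure released elastase activity from the control and knockout lines, as a fraction of each line's total content, at the bacterial dose and timing intended for the monolayers. If the strongest knockout stays near its uninfected baseline, it takes the null slot, and I would seek the intermediate among the weaker knockouts. If release is partial, it takes the intermediate slot and I would stack a second knockout. If release is near control, I would screen additional genes.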